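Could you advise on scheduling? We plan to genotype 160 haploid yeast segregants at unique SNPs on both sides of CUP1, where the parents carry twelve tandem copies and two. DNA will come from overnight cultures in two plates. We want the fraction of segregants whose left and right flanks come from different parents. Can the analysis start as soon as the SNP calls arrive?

Markers around a tandem array do give me pause, because the array can change size while they remain unchanged. That does harm when ancestry is used as a substitute for dosage. In a malaria parasite cross, it can hide a real effect from a linkage scan, so dosage tests need copy counts from every offspring, analysed within each major-locus genotype.

Your question, however, concerns ancestry alone. Some segregants may well gain or lose CUP1 units, but each flank still comes from the parent its SNPs indicate. Start when the calls arrive, count the segregants with recombinant flanks, and divide by the number successfully typed on both sides.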